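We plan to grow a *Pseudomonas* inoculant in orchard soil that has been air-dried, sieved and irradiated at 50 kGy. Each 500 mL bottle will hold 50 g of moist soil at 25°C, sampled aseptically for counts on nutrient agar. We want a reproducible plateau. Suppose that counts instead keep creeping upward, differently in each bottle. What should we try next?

Before extending the incubation, examine the background that the design takes to be inactive. Disabling treatments often spare some activity, and abundance can turn it into a substantial signal. A light-inducible RNA editor, for instance, can work in darkness because its plentiful enzyme edits without being recruited.

Here, a few bacteria spared by irradiation could become abundant after wetting. Differing numbers in each bottle could produce uneven late rises, wrongly read as inoculant growth. More careful handling would not remove organisms already inside.

The next experiment should therefore test the soil. Even 50 kGy cannot be trusted to sterilize it, because *Deinococcus* can survive heavy irradiation when dry, though that need not be the explanation here. Identify each colony type by strain-specific PCR, and incubate leftover soil moist and uninoculated, plating at intervals. If anything grows, autoclave fresh bottles of soil for 20 minutes at 123°C and retest. Repeat the curve with uninoculated bottles plated through the final sampling.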